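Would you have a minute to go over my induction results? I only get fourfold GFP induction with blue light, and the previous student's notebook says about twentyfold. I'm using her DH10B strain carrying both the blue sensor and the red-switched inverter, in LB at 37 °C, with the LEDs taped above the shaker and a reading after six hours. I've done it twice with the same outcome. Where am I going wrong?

My first suspect is the lighting, either too little blue reaching the cells or some reaching your dark control. Your raw numbers should tell you which. Subtract the medium blank, divide by OD, and subtract the value for DH10B without GFP. LB fluoresces strongly in the GFP channel, and that background alone can turn twentyfold into fourfold, so read cells resuspended in PBS and check how she did her calculation.

If the dark value is high, grow the starter in foil as well, set up under dim light, and wrap the controls completely. GFP is stable, so anything made in a starter exposed to room light carries over. Diluting 1:500 helps clear it.

If the lit value is low, measure the light at culture height, aiming initially for about 100 µW/cm² at 450 to 470 nm. Caps and racks cast a lot of shade from above, so light the tubes from the side and try a few distances, checking that they don't warm up. Six hours may also be too early, particularly with a pDawn-type sensor, where existing repressor has to clear first.

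The red inverter matters most if both circuits use lambda cI. A pREDawn-type inverter makes cI until it sees red light, which would hold down a pDawn reporter even under blue. High cI can sometimes lower a blue reporter with no designed cI target too. If her cultures got red or room light and yours don't, that could explain the gap, so check the maps and her notes.

For the next run, streak from her frozen stock onto both antibiotics and test three colonies in dark, blue, brighter blue, and blue plus 660 nm red. Read at six hours and overnight. Add a set at 30 °C if you can, since some blue sensors switch better there. If adding red raises GFP, suspect cI, and check that the effect disappears with an inverter-free red sensor such as pREDusk. If everything stays near fourfold, sequence both plasmids and transform the blue system alone into fresh DH10B. Getting twentyfold back would point to the inverter or a mutation in the old stock.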